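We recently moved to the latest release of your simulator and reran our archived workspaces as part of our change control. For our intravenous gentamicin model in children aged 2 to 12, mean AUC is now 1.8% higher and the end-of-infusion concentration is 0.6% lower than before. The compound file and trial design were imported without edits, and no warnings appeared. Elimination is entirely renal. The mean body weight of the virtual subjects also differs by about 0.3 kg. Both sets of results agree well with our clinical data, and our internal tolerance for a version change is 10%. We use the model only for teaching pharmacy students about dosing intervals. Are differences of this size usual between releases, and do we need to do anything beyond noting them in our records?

Yes, differences of this size are usual between releases, and a short note in your records is all you need. Both changes are well inside your 10% tolerance, the model still agrees with your clinical data, and neither would alter what students learn about dosing intervals.

The 0.3 kg shift in mean weight points to the likely explanation, which is that you are simulating a slightly different set of children. A new release can update the demographic equations or change how random numbers are assigned, so even the same seed need not generate the same subjects. Gentamicin clearance follows glomerular filtration and its distribution volume follows extracellular water, so small changes in body size carry through to both AUC and the end-of-infusion concentration. If you dose per kilogram, the administered amounts will shift slightly too. You don't need to establish the exact cause to accept the result.

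For the change control record, I would include:

- The old and new version numbers, the workspace name and the date of the rerun.
- Confirmation that the compound file and trial design were imported without edits or warnings.
- The changes in mean AUC, end-of-infusion concentration and body weight, alongside your acceptance limit.
- Your conclusion that the model remains suitable for teaching.

The wording could be as simple as this: "Following the upgrade, mean AUC increased by 1.8% and end-of-infusion concentration decreased by 0.6%. Both are within the 10% tolerance and are consistent with minor differences in the virtual population. Agreement with clinical data is maintained, and the model is accepted for continued teaching use."

Keep the original workspace and outputs, and save the upgraded copy under a new name, since files saved in a newer release may not open in an older one. If your handouts or answer keys quote exact values, refresh them before the next class so that they match what students see on screen.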